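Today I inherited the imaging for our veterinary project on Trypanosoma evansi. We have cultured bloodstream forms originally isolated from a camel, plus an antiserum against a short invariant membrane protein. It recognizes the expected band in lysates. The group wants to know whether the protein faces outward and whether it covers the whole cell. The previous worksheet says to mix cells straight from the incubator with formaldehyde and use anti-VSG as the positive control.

This parasite wears a variant surface glycoprotein coat, and my short target may sit underneath. In T. brucei, fixing at 37°C can hide such proteins, probably by cross-linking the coat above them. Detergent cannot undo that, and anti-VSG would still glow. I therefore need cold cells before I add any fixative.

I'll dilute them at once into five volumes of ice-cold PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose. After a 4°C spin and another cold wash, I'll resuspend them and mix 1:1 with chilled 6% paraformaldehyde for 10 minutes at 0°C. Then I'll wash twice, settle them on poly-lysine, block for an hour in 5% BSA with 0.1 M methylamine, and stain.

I'm extrapolating from slim evidence in a close relative, so I'll image 0°C and 37°C preparations, with and without 0.1% Triton, at matched settings. Staining that needs cold but no detergent would suggest an outward-facing, shielded epitope. I'd confirm that with a non-penetrating label before telling the group.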